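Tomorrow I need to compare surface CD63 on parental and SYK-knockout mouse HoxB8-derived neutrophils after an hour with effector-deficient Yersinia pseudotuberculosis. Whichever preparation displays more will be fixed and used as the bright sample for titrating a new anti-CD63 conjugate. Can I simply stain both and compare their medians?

If I were inferring granule release, I'd want resting samples for each line and myeloperoxidase from the same wells, since SYK loss lowers CD63 even before stimulation. But these cells are for an antibody titration. The amount of exposed antigen is exactly what matters, however it got there, and surface staining measures that directly.

I expect the parental cells to be brighter. I'll stain equal numbers with our established antibody, gate on intact single cells, subtract each line's background and take the preparation with the higher median.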